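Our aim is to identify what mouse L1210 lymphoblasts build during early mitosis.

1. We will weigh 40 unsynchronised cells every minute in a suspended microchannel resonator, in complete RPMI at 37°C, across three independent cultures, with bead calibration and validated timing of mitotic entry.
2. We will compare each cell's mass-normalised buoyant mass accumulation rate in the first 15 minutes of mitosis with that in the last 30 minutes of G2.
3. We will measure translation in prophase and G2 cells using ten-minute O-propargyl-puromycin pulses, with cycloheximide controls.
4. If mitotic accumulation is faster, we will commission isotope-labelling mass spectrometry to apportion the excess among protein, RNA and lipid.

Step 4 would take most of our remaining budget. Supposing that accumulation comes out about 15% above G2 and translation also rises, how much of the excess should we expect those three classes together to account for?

The excess is very small once I convert it from a rate to an amount. With a doubling time of around 11 hours, a cell adds about 1.6% to its mass in 15 minutes. A rate 15% higher adds only about 0.24% more, so even a minor component could supply all of it.

Bead calibration and validated timing make me less worried about instrument scale or misplaced mitotic entry, and comparing each cell with itself removes much of the variation between cells. My concern is what the resonator weighs, which is everything retained, according to how its density differs from the medium's.

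An imported amino acid counts as soon as it enters, whether it stays free, joins a protein or becomes another metabolite. Glucose carbon counts until it leaves as lactate or carbon dioxide, so slower export could raise accumulation without any extra building. Phosphate and other ions count too. Conversely, making protein from amino acids already inside changes buoyant mass very little, and lipid is so close to the medium's density that it barely registers.

Cells also swell in early mitosis, often by a tenth or more, taking in ions and water. The water alone would not add buoyant mass, and fluid matching the medium would be neutral. But with that much entering, a density difference of only one or two parts per thousand could rival the whole excess.

A rise in puromycin labelling would not settle this. Cycloheximide shows that the signal reflects translation, but it says nothing about how much protein remains after degradation, or whether its ingredients were newly imported. Isotope incorporation would likewise measure synthesis, and would have to resolve a tiny difference without seeing the soluble pool.

So I cannot justify expecting the three classes to account for nearly all the excess. Protein may well contribute, but their combined share could be anywhere from little to most, and I am confident that steps 1 to 3 cannot narrow it. I would hold back step 4 and first repeat the weighing with mitotic swelling suppressed, for example by inhibiting sodium-proton exchange, checking that translation is preserved. Only an excess that survives would make me consider spending the remaining budget.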